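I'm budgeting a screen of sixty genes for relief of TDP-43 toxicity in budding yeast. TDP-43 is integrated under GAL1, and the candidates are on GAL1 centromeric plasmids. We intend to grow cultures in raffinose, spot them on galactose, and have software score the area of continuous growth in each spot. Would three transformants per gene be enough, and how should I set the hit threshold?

Variable copy number of the toxic construct often drives the choice of replicates, but integration takes care of that. I would look first at the shared promoter, which launches the stress and each possible defence simultaneously. A defence that builds slowly may then save only a few cells, however effective it would eventually be. Replication cannot correct this, because every replicate has the same bias.

If TDP-43 acts faster than your candidates, real suppressors could appear as separate colonies, which your software would score near zero. This is a known problem with Q97 in [RNQ+] yeast, where even co-induced Hsp104 can give scattered colonies on direct spotting, yet rescues uniformly after overnight galactose while controls remain inhibited. The probable reason is gradual loss of Rnq1 seeds. That may not apply to TDP-43, so for your screen this is only a suspicion.

Check it before fixing any threshold. Take three transformants each of empty vector and a known GAL-driven TDP-43 suppressor, along with a few candidates. Give half of each culture a night in selective 2% galactose, leave half in raffinose, then equalize and spot tenfold dilutions on galactose and glucose. If timing matters, preinduction should turn patchy rescue into even growth without releasing the vector control. In that case, screen by that route, and set replication and threshold from the variation among preinduced controls. Either way, have the software count isolated colonies on direct spots, and flag candidates that repeatedly exceed vector.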